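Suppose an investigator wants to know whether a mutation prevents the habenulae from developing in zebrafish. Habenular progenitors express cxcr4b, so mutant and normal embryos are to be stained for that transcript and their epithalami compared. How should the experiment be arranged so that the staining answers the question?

A stain displays all cells expressing the transcript, whichever structure they belong to. To reveal habenular loss, it must be read when normal embryos have clear habenular signal to lose, and where other signal cannot stand in for it.

At 28 hours post-fertilisation, the first requirement fails. Wild types show either no recognisable habenular expression or a few cells on the left.

The visible pattern is instead dominated by two patches flanking the midline, most likely pineal projection neurons. These persist in smoothened mutants, even though smoothened loss abolishes later habenular markers. Removing a barely present signal while keeping a prominent one changes the picture very little, so matching patterns cannot establish normal development.

By 36 hours, wild types have strong lateral habenular domains that can be distinguished from the pineal, and affected embryos stand out. Because these domains emerge with age, delay can imitate loss, so controls must be matched by stage. Because progenitors do not guarantee neurons, a neuronal marker is also needed.

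The procedure follows: score lateral cxcr4b at 36 hours, excluding the pineal, and confirm with brn3a at 48 hours.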